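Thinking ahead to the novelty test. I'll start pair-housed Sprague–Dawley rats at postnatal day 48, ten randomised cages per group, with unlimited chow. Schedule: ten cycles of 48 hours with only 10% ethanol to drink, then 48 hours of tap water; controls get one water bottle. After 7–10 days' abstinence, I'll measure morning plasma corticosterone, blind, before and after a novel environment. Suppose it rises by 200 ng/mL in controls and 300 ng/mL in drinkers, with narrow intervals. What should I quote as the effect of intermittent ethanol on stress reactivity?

Reactivity here is the rise from each animal's own baseline. Controls show that novelty alone produces 200 ng/mL, so the treatment effect is the difference between the rises, 300 minus 200. The question is whether anything besides ethanol plausibly explains that gap.

Because ethanol is the only fluid available for 48 hours at a time, drinkers may take less fluid and food, and repeated thirst could itself act as a stressor. To account for a 50% larger response more than a week later, the deprivation would probably have to be substantial. Rats generally drink enough 10% ethanol to maintain themselves when it is their sole fluid, and these have unlimited chow and two days of water between exposures. Modest reductions in intake are plausible, but serious repeated dehydration is unlikely. Bottle and body weights would document this.

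Acute withdrawal could also raise corticosterone, but ethanol clears within hours, and any acute withdrawal from this moderate exposure should have passed well before days 7–10. A difference remaining then is reasonably read as a persistent consequence of the drinking schedule. Morning sampling keeps baselines near their daily low, and measuring each rise accounts for starting levels.

Quote a 100 ng/mL greater novelty-induced corticosterone rise, equivalent to a 50% larger response than in water controls. Give the confidence interval for that difference with the cage as the experimental unit, ten per group, and report the baseline values alongside it. Describe it as the effect of intermittent 10% ethanol given as the sole fluid, measured after 7–10 days of abstinence.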